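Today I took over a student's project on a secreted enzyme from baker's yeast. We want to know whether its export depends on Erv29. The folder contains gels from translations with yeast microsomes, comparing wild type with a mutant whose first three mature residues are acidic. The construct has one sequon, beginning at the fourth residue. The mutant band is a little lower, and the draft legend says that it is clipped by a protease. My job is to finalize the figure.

Signing off on "clipped" could report proteolysis where the polypeptide is intact and only a sugar is missing. An acidic stretch between the signal cleavage site and a close sequon can prevent glycosylation with cleavage unaffected. That would put the mutant 2–3 kDa under wild type, which can carry a glycan despite co-translational receptor binding right beside it.

I cannot assume this applies to yeast. Support is thin, labs have had mixed outcomes, and not all acidic mutants behave this way. Poorer recognition by oligosaccharyltransferase is only a possible explanation.

My first test will be Endo H on proteinase K-protected material. If wild type falls to the mutant's level and the mutant stays still, glycan loss fits. If the mutant falls too, it is glycosylated.

For a firm assignment, I need glutamine in place of the acceptor asparagine in both backgrounds, all run together on a long gel. A mutant level with both is cleaved and unglycosylated. I will include a cleavage-blocked glutamine construct in case the two standards migrate differently.

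If the sugar is gone, I will check binding and secretion of the glycan-free parent, then compare the two glycan-free proteins before blaming the motif for any export defect.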